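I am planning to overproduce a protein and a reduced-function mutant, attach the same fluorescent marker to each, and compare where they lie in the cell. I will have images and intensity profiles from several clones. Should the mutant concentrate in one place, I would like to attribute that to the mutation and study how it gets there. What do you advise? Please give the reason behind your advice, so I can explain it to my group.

Repeat the pair with an unrelated monomeric fluorescent protein before studying transport. Keep promoter, linker, fusion position and background identical, check that the new wild type functions, and image all four together at similar expression. For each feature of the profiles, ask whether the mutant differs from wild type with both markers.

The reason is that a marker can matter for the mutant without visibly mattering for the wild type, and every clone you have planned shares that marker. A weakened, overproduced Tetrahymena kinase gathers at ciliary tips with GFP but not mCherry, whereas the active kinase favors the base with either.

That evidence is qualitative and comes from one N-terminally tagged mutant, so its reach is unknown. The cause is also unsettled. GFP molecules may stick together and create the signal. Alternatively, the signal may be real and missed with mCherry through lower expression, strain background or interference by that tag.

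A disagreement therefore would not identify the faithful marker. Try staining the untagged mutant at matching expression, with antigen-free controls, and pursue only the features both markers show.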